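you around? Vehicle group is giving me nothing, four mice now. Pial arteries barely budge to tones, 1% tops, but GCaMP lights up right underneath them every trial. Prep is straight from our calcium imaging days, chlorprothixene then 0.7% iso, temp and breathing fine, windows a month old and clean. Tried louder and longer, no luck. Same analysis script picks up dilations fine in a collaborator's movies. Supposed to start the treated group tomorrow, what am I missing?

I'd suspect the chlorprothixene, and I'd hold tomorrow's treated group. It suits calcium imaging but can nearly abolish arterial dilation while GCaMP looks normal, possibly by blocking smooth muscle alpha-1 receptors. Longer stimuli generally won't rescue it, and 0.7% iso alone is unlikely to flatten responses. With vehicle at 1%, you couldn't detect an impairment.

This doesn't happen in every prep, so use tomorrow to retest one or two of those mice, once fully washed out, on about 1% iso without chlorprothixene. Stay below roughly 1.5%, where widened resting arteries can blunt responses. Awake is the cleanest test if they're habituated. As a fallback, if your protocol allows, try medetomidine at about 0.3 mg/kg subcutaneously, then 0.6 mg/kg/h, with iso only for setup. Wait 30 minutes for diameter to settle. Give 3 to 5 second trains of pulsed tones, 30 to 45 seconds apart, and average about 20 trials. Iso delays the peak, so widen your search window. Wider resting arteries under the old regimen would point to lost tone.

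Tonight, check your raw vessel profiles for saturation and adequate pixels across the lumen, since the collaborator's movies only validate the script. If responses stay flat after the switch, give 5% CO2 for a minute or two. Good dilation suggests checking smaller branches feeding the GCaMP hotspot and trying a vehicle-free session. No dilation points to lost reserve, the window or the measurement.

Start treatment once a few controls dilate reproducibly, clearly above silent trials, and rerun the vehicle group interleaved under the new regimen.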